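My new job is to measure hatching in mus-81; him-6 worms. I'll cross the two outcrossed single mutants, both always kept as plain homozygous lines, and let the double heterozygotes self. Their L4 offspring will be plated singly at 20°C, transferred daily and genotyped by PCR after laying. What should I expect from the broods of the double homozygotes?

All my mothers will share one breeding history, and that can colour a viability estimate however many eggs I count. This very genotype gives no viable progeny when it comes from him-6/nT1, but about 15–20% from hT2 stocks, for reasons nobody knows.

For a parental balancer to matter, though, there has to have been one. My lines have never been balanced, and the cross introduces no balancer, so that source of bias is absent.

I'll go ahead as planned. About one offspring in sixteen should be doubly homozygous, so plating 160 should give roughly ten mothers. I expect some hatching, probably near the better-supported 15–20%, although that figure comes from another route. I'll compare my value with the product of the single-mutant viabilities, about 36%, and read a clear shortfall as a synthetic reduction.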